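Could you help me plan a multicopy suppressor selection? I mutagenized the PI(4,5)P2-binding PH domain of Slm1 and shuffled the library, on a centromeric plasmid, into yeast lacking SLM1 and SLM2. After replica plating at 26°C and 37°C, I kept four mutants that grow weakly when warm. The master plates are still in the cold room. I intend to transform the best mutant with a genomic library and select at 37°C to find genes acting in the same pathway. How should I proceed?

Your selection needs an allele and a temperature at which the parent reliably fails, and you may not have found either yet. Heat raises PI(4,5)P2, which may compensate for a damaged binding pocket. Some such mutants stop growing at 35°C but manage fairly well at 37°C. Your four could be tighter two degrees lower, and better alleles could still be on the masters.

1. Go back to the masters first, since retesting your four cannot reveal what you missed. Refresh them at 26°C and replicate each to 26, 35, and 37°C, with a thermometer beside the plates.

2. Score after two days. Pick every colony that is healthy at 26°C and fails at either higher temperature, even if it recovers at 37°C.

3. Recover the plasmids and shuffle them into fresh cells to confirm that they cause the defect.

4. Spot dilutions of old and new candidates with wild type at 26, 30, 35, and 37°C. Record each temperature separately, and repeat any reversal.

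5. Choose a tight allele and select where it grows worst. First plate an empty-vector transformation there at your intended density to check background growth.

6. At that temperature, compare overexpression of Mss4, the kinase that makes PI(4,5)P2, with empty vector. Rescue would support lipid compensation without proving it, and would warn you that some suppressors may simply raise the lipid.

7. Transform with the library, let the cells recover at 26°C, and shift them to the chosen temperature. Isolate plasmids from survivors and confirm them by retransformation.

8. If you later integrate or truncate the allele, redo the temperature series, because dosage and construct can alter the profile.

The evidence for reversal comes from a few alleles of another protein, Boi1. Slm1 may behave conventionally, and if your series points to 37°C, select there.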